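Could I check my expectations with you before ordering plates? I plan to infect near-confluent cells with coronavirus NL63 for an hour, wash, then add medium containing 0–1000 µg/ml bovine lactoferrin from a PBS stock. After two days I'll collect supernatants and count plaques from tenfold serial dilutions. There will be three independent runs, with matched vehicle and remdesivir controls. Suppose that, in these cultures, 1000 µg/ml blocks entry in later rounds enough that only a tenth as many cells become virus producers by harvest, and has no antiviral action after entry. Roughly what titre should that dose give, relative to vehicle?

I start from the idea that supernatant titre roughly tracks the number of producing cells times the output of each. Lactoferrin arrives after the first round has entered, but your tenfold reduction already refers to all producers at harvest. With no action after entry, output per cell should be similar, although differences in when cells became infected could shift the ratio somewhat.

Could the top dose lower yield by harming the cells? I make 1000 µg/ml about 12 µM, comparable to lactoferrin levels in human milk and generally well tolerated in culture. Toxicity would have to halve the cells' productive capacity to move the result by even 0.3 log. That seems unlikely over two days, and the matched vehicle covers dilution of the medium with PBS.

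I also wonder about lactoferrin carried into the plaque assay. If countable wells fall at roughly the hundredfold to ten-thousandfold dilutions, they receive only 10 to 0.1 µg/ml. Given that 1000 µg/ml produces a tenfold effect over successive rounds, those amounts should do little. It would matter mainly if titres were so low that you had to count nearly undiluted samples.

I would therefore expect about 10% of the vehicle titre, a drop of roughly one log. If vehicle gave 100,000 PFU/ml, for example, the top dose should give around 10,000, with similar plaque counts appearing one dilution step earlier.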